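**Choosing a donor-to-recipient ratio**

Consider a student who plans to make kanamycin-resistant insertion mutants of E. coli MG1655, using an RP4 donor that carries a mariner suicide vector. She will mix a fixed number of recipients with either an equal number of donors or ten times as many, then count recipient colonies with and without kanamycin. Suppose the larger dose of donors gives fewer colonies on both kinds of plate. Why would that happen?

The donor's transfer machinery harms recipients that cannot block repeated mating, an effect called lethal zygosis. Intact RP4 supplies its new host with that block through the entry exclusion gene trbK, but standard suicide vectors omit it. At ten donors per recipient, far fewer E. coli go on to form colonies, and the mutant yield can drop with them. The missing cells are probably dead, though some may only be arrested.

The student should deliver trbK with the vector. She places it inside the transposon, behind promoter BBa_J23108 and a ribosome-binding site designed for 50,000 arbitrary units in the De Novo DNA calculator. She then mates on LB agar for 5 hours at 30°C, counterselects the donors, and counts mutants per mating.

At 10:1 she can expect about thirty times the yield of the unprotected vector. Mutants will make up a smaller share of the survivors, so percentages would point her to the wrong construct. She should choose by absolute yield, and add trbK before raising the donor dose.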